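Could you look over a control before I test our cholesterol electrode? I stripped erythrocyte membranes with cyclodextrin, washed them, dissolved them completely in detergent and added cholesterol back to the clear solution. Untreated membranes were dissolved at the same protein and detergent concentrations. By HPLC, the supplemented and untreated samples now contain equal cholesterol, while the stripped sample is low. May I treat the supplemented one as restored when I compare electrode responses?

A quick verdict of "restored" could be wrong if you were testing the deformability of intact red cells. They can regain all their cholesterol while rim domains remain absent and filtration stays poor, so their domains must be counted and located by live imaging.

Your membranes are fully dissolved, however, which leaves no rim to recover. HPLC answers your question. Check that the agreement holds across replicate preparations, keep detergent matched in samples and blanks, and go ahead with the electrode comparison, using the supplemented solution as your restored control.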